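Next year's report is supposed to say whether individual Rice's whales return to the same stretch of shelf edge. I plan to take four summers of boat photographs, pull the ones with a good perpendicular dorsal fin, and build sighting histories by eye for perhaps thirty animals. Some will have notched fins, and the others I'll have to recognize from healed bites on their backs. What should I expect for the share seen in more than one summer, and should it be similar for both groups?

I should build the histories from every frame with a readable mark, at any angle or distance. Depressed cookiecutter scars can stand out when a Rice's whale is seen obliquely. If a whale's only usable picture from one summer is angled, my filter turns a return into an absence. I'd therefore expect the original plan to risk understating returns, particularly for smooth-finned animals that depend on scars for recognition. I can't predict the share, but a gap between the groups could come from my sorting alone.

First, I'll go back to the full folders and drop only what is too distant, soft, or incomplete to show detail.

Next comes grading. Every picture gets focus (excellent 1, moderate 4, poor 9) plus contrast (ideal 1, reasonable 3, poor 9). Pictures with a fin get another total that also includes angle (perpendicular 1, slight 2, oblique 9) and visibility (complete 1, obstructed 8). Poor starts at 12 for both. A flawless angled shot comes to 1 + 1 + 9 + 1 = 12 for the fin, and neither total tells me whether a scar is legible, so I'll look before discarding.

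Then I'll assemble the best views of each whale, covering both flanks and several angles. A resighting will count only when a second examiner and I agree and there is a conspicuous feature, with multiple body marks needed for an undistinctive fin. Any match resting on outline alone will still need the whole fin, broadside or nearly so.

With thirty animals, this is manageable by hand. Some whales will stay unidentified, so a blank summer won't prove absence. If the histories later feed an abundance estimate, I'll exclude low-quality images or correct for quality, since they can cause matching errors.

For this report, I'll divide the number of whales confirmed in at least two summers by the number identified, do the same within each group, and present those as observed return rates.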